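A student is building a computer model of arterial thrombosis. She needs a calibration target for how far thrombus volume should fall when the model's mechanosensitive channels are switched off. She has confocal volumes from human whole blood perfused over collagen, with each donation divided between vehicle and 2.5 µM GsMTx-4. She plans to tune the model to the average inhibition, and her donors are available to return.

**1. Why might her target distort the model?**

It can give mechanosensitive channels too much weight. At 2.5 µM, GsMTx-4 also weakens P2X1 calcium responses by roughly 40%. This ATP-gated channel helps thrombi grow in whole blood, so the model could assign some ATP signalling to force sensing.

**2. What should she measure instead?**

She needs the peptide's effect when P2X1 is already fully blocked. After verifying that 1 µM NF449 abolishes the P2X1 response, she should divide each donation into solvent-matched vehicle (C), GsMTx-4, NF449 (N) and combined (NG) samples. Her target is 100 × (1 − NG/N), calculated donor by donor.

**3. How should that number enter the calibration?**

She should disable P2X1 in the model, then fit the further percentage loss on disabling mechanosensitive entry. If her outputs are scaled to untreated volume, the matching target is 100 × (N − NG)/C. Because the pathways can overlap, either target describes only the P2X1-independent, GsMTx-4-sensitive component. Labelling the fitted term Piezo1 would require genetic evidence.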